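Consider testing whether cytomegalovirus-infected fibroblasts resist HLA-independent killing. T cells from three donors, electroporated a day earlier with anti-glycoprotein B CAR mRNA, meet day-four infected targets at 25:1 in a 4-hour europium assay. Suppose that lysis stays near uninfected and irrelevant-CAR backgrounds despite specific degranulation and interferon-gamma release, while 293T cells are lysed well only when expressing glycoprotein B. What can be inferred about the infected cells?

I first wonder whether the handling could hide killing. Electroporation stresses T cells and the mRNA fades, but the same effectors lyse antigen-bearing 293T cells. Detaching fibroblasts could trim surface glycoprotein B, while shed virions could trigger T cells away from their targets. However, the labelling washes remove most free particles, and specific degranulation suggests that enough antigen remains.

Next I consider the label. The usual loading ester needs cellular esterases, and the released ligand must bind europium. Infection could alter loading or leakage, while medium components can raise background. Yet turning strong lysis into none would require a badly collapsed window, which routine spontaneous and detergent release values would show. I think that is unlikely.

What limits me more is the comparator. Uninfected fibroblasts lack antigen, and 293T cells may simply be easier to kill. That could explain a sizeable gap, so it restricts what I can say about the cause, although the infected cells have still withstood the attack.

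I would infer that the infected fibroblasts are recognised but resist rapid CAR-mediated lysis, at a step after T-cell triggering that HLA downregulation cannot explain. Viral death suppressors are a plausible cause. Attributing the resistance to infection needs uninfected fibroblasts expressing glycoprotein B, and claiming lasting survival needs a longer assay.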